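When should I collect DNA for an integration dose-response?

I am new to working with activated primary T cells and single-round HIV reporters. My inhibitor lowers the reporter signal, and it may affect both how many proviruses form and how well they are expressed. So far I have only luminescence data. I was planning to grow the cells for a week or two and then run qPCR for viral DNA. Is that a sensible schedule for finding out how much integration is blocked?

Best answer:

A late copy number is produced in two stages: proviruses integrate, and then their host cells compete as the culture divides. Cells expressing the reporter apparently fall behind, while those with silent proviruses keep up. Untreated wells consequently lose copies that silenced wells retain, and a week can be enough to level or flip your curve.

Collect at about day 3 instead. Unintegrated DNA is still present then, so use nested Alu-LTR qPCR with a single-copy reference gene. Express each dose as a fraction of vehicle, and fit those fractions.

Keep the wells growing and repeat the assay at about day 7. Divide each well's second value by its first to get retention. Treated retention divided by vehicle retention tells you how much waiting exaggerates residual integration. If that rises with dose, late counts tell you what persisted, even when measured by Alu-LTR. If retention is similar everywhere, late collection is fine.

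The explanation is inferred from a small number of donors, so let your own retention values decide, and sample adjacent days if you need precision.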